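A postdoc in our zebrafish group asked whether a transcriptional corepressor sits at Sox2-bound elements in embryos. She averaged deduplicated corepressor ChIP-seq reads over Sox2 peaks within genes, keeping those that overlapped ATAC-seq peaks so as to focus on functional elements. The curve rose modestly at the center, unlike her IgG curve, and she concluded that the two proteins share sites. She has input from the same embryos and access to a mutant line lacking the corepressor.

The ATAC-seq filter stands out, because it selects every test site for open chromatin. Such regions can yield extra DNA before immunoprecipitation, enough to create a two- to threefold peak. Neither deduplication nor mappability correction removes the effect, and sparse IgG or unbound comparison sites can stay flat despite it. Only her own input can show how large it is here.

She should match each element to an unbound position in the same transcript, at the same distance from a corresponding landmark, and plot identically processed ChIP and input for both sets. For each bin, she should compute R = (test ChIP/test input)/(control ChIP/control input) and run Fisher's exact test on those four sums, using label shuffles to check the threshold. If R stays around one, she has no detectable enrichment beyond input.

An elevated R would still leave occupancy unproven, particularly for elements at active promoters or in highly transcribed genes. She should first exclude a dip in input. She should then confirm that the enrichment disappears with the same antibody in mutant embryos, at a stage when no maternal protein remains.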